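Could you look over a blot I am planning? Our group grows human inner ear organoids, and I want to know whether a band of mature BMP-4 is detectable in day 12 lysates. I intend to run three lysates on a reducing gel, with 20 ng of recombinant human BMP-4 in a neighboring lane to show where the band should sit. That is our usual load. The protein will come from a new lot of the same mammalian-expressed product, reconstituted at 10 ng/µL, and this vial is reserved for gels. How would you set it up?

Load your usual 20 ng and run the blot.

A new lot of BMP-4 needs extra work when it goes onto living aggregates on day 0 to induce otic tissue. There, a change of lot or supplier can reportedly move the right dose as much as sixteenfold. You would titrate toward a day 3 outer epithelium of about 36 µm and, because results differ between labs, confirm the dose by otic staining on day 21.

Your vial, however, will only mark a position on a gel. The protein will be denatured and reduced, and no cell has to respond to it. Whether those dose shifts come from biological activity or from handling is unsettled, but neither answer would change how you use this lane.

1. Lyse the organoids on ice with protease inhibitors, clear the lysates by centrifugation, and measure their total protein.
2. Take equal amounts of the three lysates. For the reference lane, take 2 µL of the 10 ng/µL stock, which gives 20 ng.
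3. Add reducing sample buffer to each tube and heat at 95 °C for five minutes.
4. Load a gel suited to small proteins, including a ladder. Leave an empty lane beside the recombinant protein so that spillover cannot pass for a sample band.
5. Run the gel, transfer it, and confirm the transfer with a total protein stain.
6. Block the membrane, probe it with an antibody that recognizes mature BMP-4, and develop it with your normal secondary antibody.
7. Take a short and a long exposure, since the reference may be much brighter than the samples. Look for a lysate band near the reference position, bearing in mind that the uncleaved precursor runs higher.

Go ahead with the new lot as your position marker, with no titration on cells.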